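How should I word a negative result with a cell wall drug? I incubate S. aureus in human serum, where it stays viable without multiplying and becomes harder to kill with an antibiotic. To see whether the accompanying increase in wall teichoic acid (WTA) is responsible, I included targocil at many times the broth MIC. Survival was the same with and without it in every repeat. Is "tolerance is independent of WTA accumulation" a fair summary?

That sentence would treat adding the drug as proof that accumulation stopped. In serum, targocil can leave D-alanylated WTA above broth levels even at 128 µg/ml. It targets the exporter TarG, but neither knowing its target nor exceeding its MIC shows that it controls the polymer in non-dividing cells. For now you can say only that targocil did not alter survival.

To make the stronger claim, repeat the incubation with inhibitors of a different step. Tarocin A1 at 64 µg/ml and tunicamycin at 128 µg/ml both act on the first enzyme, TarO, and can hold WTA at baseline. Keep them in separate cultures for the entire serum exposure. Tunicamycin alone is ambiguous because it can also interfere with peptidoglycan synthesis.

Alongside them, run a broth-grown control and a serum-only control, with all serum from one batch. Use viable counts to establish that the treatments are sublethal.

Next, and most importantly, find out what happened to the WTA. Extract it from the same number of cells in each group. Quantify the polymer by native PAGE with alcian blue, and use an enzymatic assay for D-alanine on the same material. For both, work out:

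Fraction of the rise remaining = (inhibitor − broth)/(serum − broth)

You want approximately zero. If you get appreciably more, revise the dose or the compound before looking at survival.

Carry out the antibiotic challenge in serum for everyone, including the broth control, so that protein binding does not differ. Track peptidoglycan as well, by dry weight or fluorescent D-amino acid labelling, since its accumulation can itself protect against daptomycin.

If survival stays high under both confirmed blocks, write "tolerance did not require the serum-induced increase in WTA." Pre-existing WTA is still present, so claim no more. The inhibitor comparison has a thin evidence base, and early-step drugs are not always better, which is why you should validate them in your strain.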